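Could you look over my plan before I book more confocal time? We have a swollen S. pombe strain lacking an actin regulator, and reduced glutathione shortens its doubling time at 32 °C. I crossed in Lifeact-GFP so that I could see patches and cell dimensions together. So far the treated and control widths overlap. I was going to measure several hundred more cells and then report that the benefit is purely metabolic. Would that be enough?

Spend the booking on the strain you had before the cross. Lifeact can partly normalise an actin mutant's shape, leaving glutathione little to correct, and counting more cells won't remove that bias.

Grow mutant and wild type with and without the tag, each with and without glutathione. Check growth in those cultures and measure calcofluor-stained cells across the septum. Look first for narrowing caused by the tag alone. Then, per independent replicate, subtract treated from untreated width. The untagged difference minus the tagged difference estimates masking; give its confidence interval. If either starting width or response depends on the tag, trust untagged cells and stain actin with phalloidin.

Before saying "metabolic", knock out a glutathione-degrading enzyme and run a twofold dose series. A higher requirement points to breakdown products, better rescue points to intact glutathione, and no shift is ambiguous. Image that strain with and without an effective dose, as the effect may appear only when both tag and enzyme are absent.

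The precedent is a single mutant, so your negative result may well survive.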